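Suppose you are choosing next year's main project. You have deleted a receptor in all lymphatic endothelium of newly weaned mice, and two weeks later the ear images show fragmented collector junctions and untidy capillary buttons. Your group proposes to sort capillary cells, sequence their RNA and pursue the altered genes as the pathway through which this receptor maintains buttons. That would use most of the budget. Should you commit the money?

Hold the money until you have deleted the receptor sparsely, or only in capillaries, with collectors left healthy. Compare button length, spacing and orientation against treated control littermates, and proceed in that model if the defect persists. The reason is that collector damage by itself can unsettle buttons within a fortnight, even in unchallenged capillaries that keep the gene. Your sequencing might therefore catalogue responses to a failing collector, and you would spend a year mistaking them for receptor targets. This warning rests on juvenile ear images, and a local role remains possible, so test for it first.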